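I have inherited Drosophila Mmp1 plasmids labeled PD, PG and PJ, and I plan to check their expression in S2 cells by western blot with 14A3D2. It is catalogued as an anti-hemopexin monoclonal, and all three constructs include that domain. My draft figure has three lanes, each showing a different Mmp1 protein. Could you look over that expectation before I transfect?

Translate the inserts and align each with the antibody's entire immunogen first, because neither plasmid names nor the domain label settle what binds. PD and PG encode the same protein, also called PF, which contains the whole immunogen, so expect two equivalent positive lanes. The immunogen continues past the hemopexin domain into a spliced tail. The likely epitope lies in about 30 residues there, shared with the recognized isoform PC but missing from PJ. Expect PJ to go undetected even when well expressed, and check it with a tag instead.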